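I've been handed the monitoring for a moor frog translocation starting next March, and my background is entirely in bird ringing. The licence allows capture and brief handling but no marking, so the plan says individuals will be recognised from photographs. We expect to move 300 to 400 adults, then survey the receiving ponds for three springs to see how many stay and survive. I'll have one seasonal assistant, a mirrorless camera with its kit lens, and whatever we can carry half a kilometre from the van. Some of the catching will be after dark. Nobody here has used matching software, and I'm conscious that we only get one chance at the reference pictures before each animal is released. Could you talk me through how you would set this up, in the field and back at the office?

I'd photograph every frog held in a standard pose under shallow water, then use software to shortlist matches for confirmation by eye. Water suppresses the gloss and skin shadows that mislead software, and the pose exposes leg markings consistently. The main risk is that some moor frogs are weakly patterned, and breeding males turn blue, which can obscure markings.

1. Rehearse before March, since the method needs checking on moor frogs and after dark. If the licence and season allow, photograph 20 to 30 frogs twice and match them blind. Otherwise, test the rig on a model and run that trial on the first night.

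2. Use a lightweight, plain matt grey box with a scale, a camera fixed overhead and enough clean, chlorine-free water to cover the frog, changed when dirty or bubbly. Shade it with an umbrella and use diffused side lamps day and night, with flash off. Start at 50 mm, f/8, 1/160 s and auto ISO, saving RAW plus JPEG. If that's too dim, test diffused side flash, with crossed polarisers on flash and lens to remove glare.

3. Wearing wet nitrile gloves, rinse each frog separately. Have your assistant submerge it briefly, gently drawing the hind legs back by the ankles without twisting, fully straightening or covering them. Take two or three frames each of the back with legs and both flanks, with a numbered card in view. Record sex, length, mass, pond and date. Disinfect equipment between sites.

4. Check focus at full zoom before release, keeping each frog in its own numbered tub until then. Carry spare batteries and cards, with a phone as backup.

5. Copy the originals to two places nightly. Keep one spreadsheet row per capture, with a separate individual ID that works like a ring number.

6. Try Wild-ID and HotSpotter, both free, on consistently cropped trial pictures, legs included. HotSpotter generally tolerates pose changes better. Review the top 10 to 20 candidates, with your assistant independently checking matches and apparent newcomers, since matching may weaken across years. If both struggle, 400 frogs can be matched by eye, grouped by sex and pattern.

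7. Survey four to six times each spring, closely spaced because breeding is brief. This supports a robust design analysis in MARK, separating detection from apparent survival. Search neighbouring ponds too, since emigration otherwise looks like death.

Grade pattern distinctiveness at first capture so unrecognisable frogs aren't counted as losses, and count spawn clumps annually as an independent measure of establishment.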